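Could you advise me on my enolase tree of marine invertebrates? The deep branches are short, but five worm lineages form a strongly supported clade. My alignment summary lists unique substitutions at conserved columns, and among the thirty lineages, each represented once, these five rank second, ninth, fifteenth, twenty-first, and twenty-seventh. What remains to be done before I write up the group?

With short internodes, I would worry if your five were the least changed sequences, since those can be stranded together by ancestral similarity when faster relatives are pulled away. You would then strip out the most divergent sequences in rounds and see whether a ranking made without the tree predicted membership. But your counts scatter the five from slow to fast, with most slow lineages outside the clade, so that explanation does not fit. Go ahead normally. Vary the model and the taxon sampling, and present the group provisionally if it persists.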